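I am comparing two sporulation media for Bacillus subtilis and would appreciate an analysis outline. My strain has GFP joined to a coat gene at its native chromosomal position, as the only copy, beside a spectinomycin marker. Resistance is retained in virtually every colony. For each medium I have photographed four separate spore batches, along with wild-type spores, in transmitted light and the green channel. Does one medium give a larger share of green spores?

You can answer this with a standard comparison of counts. Dark spores become hard to interpret when a fusion sits on a replicating plasmid, since many can lack signal while nearly all remain resistant. Your fusion is a single copy in the chromosome, so that source of variation is absent and the strain is suitable as it is.

Set the cutoff for each medium using wild-type spores grown in that medium and photographed with matching settings. Choose a few hundred spores from every batch in transmitted light, then check each in the green channel. Compute p as the number of green spores divided by the number examined, n. Its counting error is sqrt(p(1 − p)/n).

Plot the four batch values for each medium, and report the difference between their means with a confidence interval, treating batches as the replicates. A consistent difference can be read as an effect of the medium on detectable labeling. There is no need to reconstruct the strain or adjust for marker retention.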